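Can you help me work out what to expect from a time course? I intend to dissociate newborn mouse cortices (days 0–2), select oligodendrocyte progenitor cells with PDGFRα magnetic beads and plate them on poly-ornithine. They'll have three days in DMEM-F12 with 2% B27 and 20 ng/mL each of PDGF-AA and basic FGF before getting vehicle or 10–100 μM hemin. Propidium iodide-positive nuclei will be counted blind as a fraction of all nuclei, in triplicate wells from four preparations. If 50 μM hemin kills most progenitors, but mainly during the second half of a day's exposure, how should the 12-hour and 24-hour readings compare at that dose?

Propidium iodide marks cells whose membranes have already failed, so each reading reflects the dead cells accumulated and still present at that time. Cells that are injured but intact at 12 hours will count as negative, which suits the delayed death you describe.

One thing that could blur the comparison is carry-over of astrocytes, microglia or PDGFRα-positive meningeal cells through the sort. Resistant contaminants would cap the positive fraction. For example, 80% progenitor death would read as 72% in a culture that was 90% pure. They would have to make up roughly 40% of the culture to pull that below half, and even then the rise over time would remain. That much contamination is unlikely after PDGFRα selection and three days in serum-free medium favouring progenitors. Olig2 staining of a spare well would document the purity.

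Dead progenitors can also detach, which would make the later reading an underestimate. Most would have to disappear to erase the rise, and cells that died within the preceding few hours on poly-ornithine should largely still be countable. Add the dye directly to unfixed wells without washing, and compare total nuclei per field with vehicle to reveal any appreciable loss.

At 50 μM, expect the 24-hour reading to be clearly higher than the 12-hour one. The 12-hour fraction should be near vehicle or modestly above it, while most nuclei should be positive by 24 hours. As a rough illustration, that might be 10–25% followed by 60–80%, with time-matched vehicle wells remaining low. A small effect at 12 hours would therefore be consistent with this dose being strongly lethal by the end of the day.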